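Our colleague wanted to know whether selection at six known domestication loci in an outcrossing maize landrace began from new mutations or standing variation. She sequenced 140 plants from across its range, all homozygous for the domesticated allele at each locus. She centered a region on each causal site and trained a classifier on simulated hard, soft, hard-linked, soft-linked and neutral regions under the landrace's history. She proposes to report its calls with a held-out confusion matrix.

**Review.** Five classes can mislead when a favored allele is still segregating. Centered partial hard sweeps then tend to be labeled linked, rarely soft, and recovering them calls for extra partial and partial-linked classes. Here, every plant is homozygous at all six loci, so these sweeps are complete and match her training set. She should proceed as proposed, reporting each locus's highest-scoring class. Experience with these classifiers differs among labs, so she should use her confusion matrix to check how reliably hard and soft separate under this history.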